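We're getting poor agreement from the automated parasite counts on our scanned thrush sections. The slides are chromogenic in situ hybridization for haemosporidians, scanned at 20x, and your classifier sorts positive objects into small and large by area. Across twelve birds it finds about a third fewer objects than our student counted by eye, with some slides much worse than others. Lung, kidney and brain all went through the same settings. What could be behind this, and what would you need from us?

My best bet is that small or faint signals are falling below the colour threshold or minimum object size. One setting rarely suits lung, kidney and brain, and variation in staining would explain why some slides are much worse. I can't confirm that without seeing the detections, but the fix would be to re-estimate stain colours for each batch, lower the cutoffs against your negative controls and tune each organ separately.

Next most likely is that touching parasites are being merged, especially in congested lung or packed capillaries. That gives too few small objects and too many large ones, and calls for watershed splitting, or reporting positive area where clusters can't be resolved. The scan may also be limiting, since tiny signals blur at 20x, particularly if the student counted at the microscope and could refocus. Finally, check that both counts covered the same area, and that the student wasn't including pigment or counting one lobed meront as several.

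The quickest test is to overlay the detections on the student's marks in about five fields each from two bad slides and one good one. Crisp but unmarked dots point to thresholds, one outline around several dots to merging, and blurred patches to focus. Misses confined to whole regions suggest the tissue mask. If objects are visible only down the microscope, rescan one slide at 40x.

Please send those three original scans, a negative control, the exported detections and settings, and both counts broken down by bird, organ and size class. It would also help to have the chromogen, staining batches, pixel size and the student's counting rules.

After retuning, validate on slides that weren't used for adjustment, checking missed and false objects separately. If agreement stays poor, count systematically sampled fields by hand. Don't apply a blanket correction for the missing third, because the error varies by slide, and don't treat small and large as developmental stages without checking the morphology.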